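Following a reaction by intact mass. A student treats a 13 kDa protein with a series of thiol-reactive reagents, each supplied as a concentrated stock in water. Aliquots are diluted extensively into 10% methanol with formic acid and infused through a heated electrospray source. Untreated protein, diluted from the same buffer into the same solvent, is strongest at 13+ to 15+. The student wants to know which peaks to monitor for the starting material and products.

Monitor 13+ to 15+, placing each window at m/z = M/z + 1.007, where M is the average mass of the protein or product. Reference charge states need reconsidering when stocks bring an additive into the spray. Roughly 5–15% DMSO, for instance, can remove up to two or three charges even from acid-unfolded proteins in a heated source, though not every laboratory sees this. These stocks are aqueous, so the spray solvent matches the reference and no correction applies. Confirm the peak positions in the first full spectrum and proceed.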